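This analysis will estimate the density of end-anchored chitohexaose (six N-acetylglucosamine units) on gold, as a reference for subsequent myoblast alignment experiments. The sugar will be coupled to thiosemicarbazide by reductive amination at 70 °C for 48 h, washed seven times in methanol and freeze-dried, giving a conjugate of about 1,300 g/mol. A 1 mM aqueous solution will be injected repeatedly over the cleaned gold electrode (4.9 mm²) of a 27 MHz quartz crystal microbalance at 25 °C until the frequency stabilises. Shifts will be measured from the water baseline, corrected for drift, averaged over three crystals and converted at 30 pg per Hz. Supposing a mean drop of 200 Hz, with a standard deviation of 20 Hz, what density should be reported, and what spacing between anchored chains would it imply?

The density will be reported as about 0.57 ± 0.06 chains per nm² (94 ± 9 pmol/cm²), implying roughly 1.3 nm between anchors.

A 200 Hz drop corresponds to 6.0 ng, or 4.6 pmol of conjugate. Spread over 4.9 mm², that gives each chain about 1.8 nm², whose square root is the spacing. The 10% scatter in frequency becomes about 5% in spacing. As usual for measurements in liquid, the mass includes coupled water, so the density is a nominal upper estimate.

Could chains lying on the gold without a sulfur bond account for much of the signal? They would have to compete with the anchor or build further layers. A short, neutral, water-soluble sugar binds gold weakly compared with sulfur, so anchored chains should displace it over repeated injections, and it has little tendency to stack at 1 mM. A flat chain would also need roughly 3 nm², more than the area calculated. The plateau will therefore be read as an end-anchored layer and used as the reference for the myoblast experiments.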